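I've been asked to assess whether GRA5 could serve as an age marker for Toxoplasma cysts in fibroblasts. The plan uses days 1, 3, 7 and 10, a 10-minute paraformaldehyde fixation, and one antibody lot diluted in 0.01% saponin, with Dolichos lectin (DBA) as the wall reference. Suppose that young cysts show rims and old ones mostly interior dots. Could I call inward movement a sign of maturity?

I would be interpreting a disappearance after using a reagent capable of causing one. Treatments that open up a sample seldom stop at their intended target, and the firmest components are the last to show damage. I remember this from bacteria treated with protease to remove surface proteins. If the envelope leaks, internal proteins vanish too, while the anchored control can look fine, possibly because it is sheltered.

Saponin is my protease, and a healthy DBA ring would be my false comfort. Treating all ages alike doesn't help, because these cysts become more detergent-sensitive as they mature. Continuous 0.01% saponin strips peripheral GRA5 from roughly half by day 10. My marker would be reporting extractability, and I would be calling it movement.

So I'll assess position after one 10-minute exposure to 0.01% saponin, with detergent-free blocking, antibodies and washes. Mature rims should then remain. That treatment won't give DBA staining at days 1 to 3, so each age also gets a continuous-saponin coverslip, which shows walls at days 2 and 3, and a 0.2% Triton X-100 coverslip, which shows them at day 1.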